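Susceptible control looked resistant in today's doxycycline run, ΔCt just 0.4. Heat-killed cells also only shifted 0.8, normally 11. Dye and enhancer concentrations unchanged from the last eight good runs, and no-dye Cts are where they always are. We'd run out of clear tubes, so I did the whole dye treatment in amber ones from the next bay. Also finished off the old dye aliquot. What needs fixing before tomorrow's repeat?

The amber tubes are almost certainly the problem. They block the blue light that makes the dye bind DNA covalently, so DNA from dead cells amplified as though untreated. That explains both collapsed shifts, while your normal no-dye Cts show that extraction and PCR are fine. Today's susceptibility calls are invalid, including any that look plausible.

The old aliquot is a distant second suspect, through light exposure or repeated thawing, and a failing lamp is third. For tomorrow:

1. Borrow clear, colorless tubes, ideally your usual type. Clear PCR tubes will do if you split the volume and illuminate them evenly. Use foil for the dark incubation and remove it for the light step.
2. Thaw a fresh dye aliquot in dim light, then mix and spin it down.
3. Check that all the LEDs come on and that no labels or rack walls shade the samples.
4. Keep the doxycycline, dye, enhancer and timings unchanged, since eight good runs support them.

If you have time today, run heat-killed cells three ways: no dye, fresh dye in a clear tube, and fresh dye in an amber tube. A shift near 11 in clear alone confirms the tubes, while recovery in both points to the old aliquot. If neither recovers, try another light source, then another dye lot. If you can't fit that in, go straight to the repeat, as the fixes cover both leading causes.

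Start from fresh cultures, because today's extracted DNA can't be rescued by illuminating it again. Read the test isolates only once the heat-killed shift is back near 11 and the susceptible control is in its usual range.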